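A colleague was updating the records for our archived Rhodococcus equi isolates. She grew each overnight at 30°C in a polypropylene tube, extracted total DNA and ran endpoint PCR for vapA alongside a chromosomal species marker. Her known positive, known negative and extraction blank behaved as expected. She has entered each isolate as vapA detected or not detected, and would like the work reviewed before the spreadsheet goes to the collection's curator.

Her approach is sound, and the calls can be read directly from the gels. Polypropylene at 30°C would deserve attention if she were preparing a low-expression reference for RNA or protein work. Some lots of plastic turn vapA on at that normally repressive temperature, which is why such references belong in glass. However, her template was DNA. An isolate carrying the gene gives the same PCR product whether or not it was transcribing it, so repeating the cultures in glass would add nothing.

The review needs only the customary checks. Confirm that each positive has a band of the expected size, aligned with the positive control. For each negative, make sure the chromosomal marker amplified, since a failed extraction or an inhibited reaction also leaves an empty lane. Repeat any sample with an ambiguous band or a missing marker.

She can then send the spreadsheet. Her wording is appropriate, because it records whether the gene was detected in the material tested and makes no claim about expression.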